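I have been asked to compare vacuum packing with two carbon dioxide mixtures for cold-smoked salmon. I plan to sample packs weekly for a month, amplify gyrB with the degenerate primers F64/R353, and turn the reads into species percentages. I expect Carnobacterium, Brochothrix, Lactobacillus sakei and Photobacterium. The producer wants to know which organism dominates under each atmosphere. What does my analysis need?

My reference needs parE as well as gyrB, labelled by gene and species. With these primers, most Carnobacterium and Brochothrix reads are parE. Counting only gyrB would cut Carnobacterium roughly 3- to 20-fold, trim L. sakei modestly and leave Photobacterium's count intact. I could name the wrong winner.

So I'll assign everything before filtering, then calculate parE / (gyrB + parE) for each species. Unless that is negligible throughout, abundance will be a species' gyrB plus parE reads over all reads of both genes in the pack, with no halving.

I shouldn't assume that recovering reads brings me closer to the truth. Brochothrix can remain more than tenfold below its 16S estimate even after summing. I'll run species-specific qPCR on packs from each atmosphere and compare it with both the summed and gyrB-only proportions, multiplied by total bacterial load. Any species still severalfold off gets reported as unreliable.

I'll build the two-gene reference first and rank the organisms on summed counts, unless those agree less well with qPCR.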